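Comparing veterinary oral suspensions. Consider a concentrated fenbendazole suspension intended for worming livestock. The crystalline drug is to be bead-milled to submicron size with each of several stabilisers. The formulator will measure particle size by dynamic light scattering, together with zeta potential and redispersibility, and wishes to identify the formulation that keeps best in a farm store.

Light scattering describes the main nanoparticle population and can overlook micron-sized needles. This is established for concentrated azelaic acid in hypromellose and chitosan. Fenbendazole may differ, but cannot be presumed safe. Before ranking, examine thin, undiluted, sealed films of redispersed suspension at 200× and 500×, fresh and after ten days sealed at room temperature and 40 °C. Unmilled and day-zero images help to identify leftover crystals. Reject batches with needles longer than 2 µm, and try milling their replacements more gently, with cooling. Rank the remainder by size drift and redispersibility.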